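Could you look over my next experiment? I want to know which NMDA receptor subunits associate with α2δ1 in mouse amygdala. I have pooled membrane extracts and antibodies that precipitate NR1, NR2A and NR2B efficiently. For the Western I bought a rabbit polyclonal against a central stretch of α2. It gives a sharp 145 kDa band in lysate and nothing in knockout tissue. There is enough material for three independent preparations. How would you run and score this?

The most important change is to add two antibodies: one against the α2 N terminus as your main probe, and one against δ1 to confirm it. Each subunit may carry a differently modified pool of α2δ1, and a central antibody may see only some pools. Your knockout control establishes specificity, but cannot show that every bound form is visible. A shared association could thus appear exclusive to NR2A.

1. Precipitate each subunit and a control IgG from every preparation. Confirm bait capture and reserve some washed beads.
2. Elute under reducing conditions and share each eluate among three blots, one per antibody. Include input and IgG precipitate on each.
3. Run gradient gels and transfer to 0.2 µm PVDF. You need both α2, at 140–150 kDa, and δ1, about 17 kDa without sugars. Pick secondaries that will not reveal IgG light chain near δ1.
4. Heat the reserved beads at 100°C for 10 minutes in phosphate buffer, pH 7.7, containing 0.5% SDS and 1% β-mercaptoethanol. Cool and add octylthioglucoside to 0.65%. Incubate halves with and without PNGase F for 18 hours at 37°C, then blot with both α2 antibodies. Digested α2 should run near 100 kDa.
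5. Image entire lanes, listing any 75 kDa band separately as possible degraded α2.
6. Score a subunit positive when N-terminal and δ1 signals consistently exceed IgG, even with a blank central blot. Report no detectable association only if every probe fails despite good capture.
7. Divide central by N-terminal signal for each bait, using unsaturated exposures. If the ratios differ, reload to equalize N-terminal signals. A persisting difference suggests unequal recognition.
8. Question any NR2 positive accompanied by an NR1 negative, because assembled receptors contain NR1.

The evidence for this problem is narrow, and sugar masking is unproven. Recovery of a missing band after digestion would support it, whereas a shift only demonstrates glycosylation. Digestion therefore cannot substitute for the extra antibodies.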